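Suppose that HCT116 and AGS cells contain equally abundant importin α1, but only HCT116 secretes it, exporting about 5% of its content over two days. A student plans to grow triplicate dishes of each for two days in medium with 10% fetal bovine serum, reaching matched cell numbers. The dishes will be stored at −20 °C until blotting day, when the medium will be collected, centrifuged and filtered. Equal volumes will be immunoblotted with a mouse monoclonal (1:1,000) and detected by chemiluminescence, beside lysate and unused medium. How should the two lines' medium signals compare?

Let's follow a dish through to the gel. After two days, HCT116 medium holds about 5% of the cells' importin α1, and AGS medium should hold little. We might worry about cells dying in culture, since their soluble protein would pass through both the spin and the filter. A few percent lysis could rival the secreted amount, though healthy, subconfluent cultures should still leave a visible difference.

Now we reach the freezer. The medium is collected on blotting day, so it is frozen and thawed while still on the cells. Slow freezing at −20 °C without cryoprotectant ruptures most of them, and soluble importin α1 spills out. Centrifugation and filtration remove the debris but leave that protein behind. Even if only half of the cellular pool escapes, we have roughly 50 units in AGS medium and 55 in HCT116 medium, a difference that chemiluminescence will hardly resolve. The unused medium will look clean and the lysates will match, so neither control warns us.

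We should also consider the serum, which supplies a few milligrams of albumin per millilitre. Albumin runs close to importin α1, at about 66 versus 58 kDa, and may distort or weaken the band. That affects both lines equally, however, and cannot restore the contrast.

We should therefore expect similar signals from both media, dominated by freeze-thaw lysis, even though only HCT116 secretes the protein. To see secretion, we need to collect the medium from living cells, spin it gently, filter it and only then freeze it, harvesting the cells separately. We can check leakage with LDH activity in fresh medium against the unused-medium blank, and immunoprecipitate importin α1 if albumin obscures it. Handled that way, HCT116 should give the clearly stronger signal.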